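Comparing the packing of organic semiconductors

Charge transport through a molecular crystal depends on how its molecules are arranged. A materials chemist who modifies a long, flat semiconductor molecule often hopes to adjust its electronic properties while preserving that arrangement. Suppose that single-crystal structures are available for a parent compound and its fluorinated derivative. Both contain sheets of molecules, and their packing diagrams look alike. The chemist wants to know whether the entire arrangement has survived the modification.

Answering this takes two programs, because either can exaggerate the resemblance. XPac identifies shared periodic arrangements, called supramolecular constructs. A set containing only every second molecule can repeat in three dimensions, so a 3-D construct may leave half the crystal unmatched. Mercury's Crystal Packing Similarity tool reveals such unmatched neighbours by superimposing finite clusters. With long, flat molecules, however, its default cluster of 15 may occupy a single double layer and match perfectly, however those layers stack.

Begin by selecting corresponding core atoms and running XPac at its default tolerances. Examine any 3-D construct to establish whether every molecule belongs to it. Neither a solvent-free structure nor a low dissimilarity index, x, settles this. The index ignores whatever was left unmatched.

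Next, set Mercury to allow molecular differences, with initial tolerances of 20% for distances and 20° for angles. Request at least 20 molecules, or 30 for very elongated or flat ones if computing resources allow. These sizes are practical guides, so look at the overlay and enlarge it until it extends beyond one double layer. Examine near misses to decide whether the tolerances are suitable.

Write down the matched count with the root-mean-square deviation (RMSD), which likewise ignores unmatched molecules. Put the unit cells in a common setting and investigate any doubled axis.

Call the crystals isostructural only when the construct contains all molecules and the whole enlarged cluster matches. Quote x, the count, the RMSD, the atoms and the tolerances. XPac evidence alone supports only a shared 3-D construct. Where the programs disagree, describe the common layer or subset and the differences elsewhere.

If further derivatives are added, compare them pair by pair. Two derivatives that each share a layer with the parent need not share one with each other.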